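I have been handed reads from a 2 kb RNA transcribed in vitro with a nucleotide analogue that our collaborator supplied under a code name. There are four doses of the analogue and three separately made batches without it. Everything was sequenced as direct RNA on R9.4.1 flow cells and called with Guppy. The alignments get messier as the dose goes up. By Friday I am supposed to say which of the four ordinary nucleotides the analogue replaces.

What catches my eye is R9.4.1 with Guppy, where U is the least reliable call even in plain RNA. A modified C can put most of its extra mismatches at reference U, so totals by base could mislead me. Subtracting the control totals would not rescue them, since the increase itself lands on U. I will use totals only for dose response.

I need to work position by position. At each one I will calculate mismatches / (matches + mismatches) and subtract that position's mean across the three plain batches. Their scatter will set my noise threshold and minimum coverage. Then I will rank the differences and count reference bases in the highest and lowest 5%, about 100 sites each.

My candidate must be commoner at the top than at the bottom or in the whole transcript. It should survive other cutoffs and vanish when I rank one control against another. I will seek support from indels and dwell times too.

This suggests only the parent base, and it is unreliable for 2′-O-methyl analogues. Validation is thin, so I will request a known standard.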